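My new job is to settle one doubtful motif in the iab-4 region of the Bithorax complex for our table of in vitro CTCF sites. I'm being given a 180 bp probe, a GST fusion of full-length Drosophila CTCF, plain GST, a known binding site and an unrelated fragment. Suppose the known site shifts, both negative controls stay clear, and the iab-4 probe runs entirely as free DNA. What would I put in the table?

Before trusting a blank lane, I want to think about when one misleads. The case I know is when the 11 zinc fingers are used in place of CTCF. They fail at certain Bithorax sites that the intact protein binds at the same mass, and they can shift a control site all the while. A negative of that kind would need repeating.

My tube holds the full-length fusion, though. It is the very reagent I would use for the repeat, so that concern doesn't arise, and the usual procedure will do.

I'll label the candidate, the known site and the unrelated fragment, and give each 0.2 μg of GST-CTCF. Another portion of the candidate gets plain GST. A lane without protein will show me where free probe runs.

For binding I'll use PBS at pH 7.4, supplemented with 10% glycerol, 0.1% NP-40, 5 mM MgCl2, 1 mM ZnCl2, 1 mM DTT and 200 ng/μl poly(dI-dC). After 15 minutes on the bench, everything goes onto the same 3.5% native polyacrylamide gel in TAE, to run at 4 °C for 3 hours at 12 V/cm.

I'll read the controls first. A shifted known site tells me that the protein is active and that complexes survive the run. Clear GST and unrelated-DNA lanes tell me that this binding comes from CTCF and is selective. Then I'll check that the candidate's free band is easy to see, and look above it for a complex.

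In the case I'm supposing, all those checks pass and there is no complex. The table asks only about binding in vitro, so I would have what it needs, with no second construct to make. I would enter the iab-4 motif as "unbound under these conditions", attach the recipe and close the job.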